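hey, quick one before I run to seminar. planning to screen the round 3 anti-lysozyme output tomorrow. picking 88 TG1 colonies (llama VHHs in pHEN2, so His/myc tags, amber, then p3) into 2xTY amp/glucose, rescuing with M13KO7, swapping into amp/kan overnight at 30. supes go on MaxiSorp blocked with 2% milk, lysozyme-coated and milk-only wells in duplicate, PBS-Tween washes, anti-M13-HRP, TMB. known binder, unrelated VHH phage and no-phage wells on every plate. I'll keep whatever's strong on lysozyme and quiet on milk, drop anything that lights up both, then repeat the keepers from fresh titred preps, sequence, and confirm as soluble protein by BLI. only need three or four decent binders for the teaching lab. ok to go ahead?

The first question is whether small rescues supply enough displayed VHH. An overnight culture gives roughly 10^11 phage per millilitre, so 50 µL contains several billion particles. Even if partial amber suppression and competition from helper p3 leave only one percent displaying, tens of millions remain, each offering many sites for anti-M13-HRP. That is normally ample. Glucose would repress expression if it persisted, but the medium swap leaves only a small residue that the cells soon consume.

Nonspecific sticking deserves more thought. Assuming the usual hen protein, lysozyme has an isoelectric point near 11 and can attract negatively charged phage, which milk-only wells would not reveal. However, roughly 150 mM salt weakens that attraction, milk protein at several milligrams per millilitre outweighs the phage about a thousandfold, and the unrelated VHH phage on lysozyme measures whatever sticking remains. Competition from lysozyme in the blocker is also unlikely, because cow's milk contains only traces of a substantially different version.

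Phage yield and display may vary severalfold between wells, and strong clones may saturate the TMB signal, so absorbance will rank affinity poorly. That matters little when the goal is a few usable binders, especially as titred repeats and soluble BLI follow. BLI will also expose any clone that works only as a p3 fusion.

The numbers are adequate too. The 88 clones need 352 wells, which fit on four plates with eight wells left on each for controls. Even a modest hit rate of 20 percent after three rounds would give about 18 positives. Some may be copies of one dominant clone, but sequencing will show that before any effort goes into protein production.

It is fine to go ahead as planned. The risk of carrying a false binder through to the teaching lab is low, since the controls and follow-up cover the plausible artefacts. Confidence in the screen is high, and finding three or four distinct binders seems likely.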